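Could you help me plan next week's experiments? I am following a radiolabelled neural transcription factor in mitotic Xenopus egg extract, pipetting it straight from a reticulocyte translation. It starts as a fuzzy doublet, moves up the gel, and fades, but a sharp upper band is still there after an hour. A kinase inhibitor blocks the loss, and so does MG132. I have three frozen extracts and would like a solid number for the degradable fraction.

First find out whether that upper band depends on how you made the protein. Your doublet may mean that reticulocyte kinases phosphorylated it during translation. If partial phosphorylation invites destruction while hyperphosphorylation protects, those molecules reach safety sooner, and repeating your assay would keep underestimating the degradable fraction. This rests on one muscle transcription factor, with protection unproven in cells, so test yours directly.

1. While translating, equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5.
2. Split the reaction three ways. Leave one part untreated. Give the second alkaline phosphatase on agarose beads for 30 minutes at 37°C, titrated until only the fastest band remains. Incubate the third with plain beads to control for warming and adsorption. Avoid soluble phosphatase, which would follow the substrate into the extract.
3. Pass each through a column to remove beads and free methionine, and run the inputs side by side. Check that the shifts are phosphorylation by treating immunoprecipitated protein with lambda phosphatase.
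4. Add 2 µL of each, with similar counts and equal lysate content, to 18 µL of the same extract at 25°C. Take 2 µL samples from zero to 60 minutes. Include interphase and MG132 controls.
5. Divide the summed signal of all forms by that sum at time zero. Compare final levels as well as rates.

This comparison matters most. If the stripped protein reaches the top later and disappears more completely, use it for your estimate and report the untreated value alongside. If they match, drop the treatment.

To test protection, generate the upper band in extract with 1 µM microcystin, then dilute tenfold into fresh extract with or without microcystin. A reversibly protected form persists with inhibitor, but shifts down and is degraded without it.

Repeat in all three extracts with one lysate lot. Standardize calcium and EGTA, since even calcium that spares cyclin B can speed degradation. Do not strip substrate routinely for fractionated ligase assays, which may lack the kinases to restore essential phosphates.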